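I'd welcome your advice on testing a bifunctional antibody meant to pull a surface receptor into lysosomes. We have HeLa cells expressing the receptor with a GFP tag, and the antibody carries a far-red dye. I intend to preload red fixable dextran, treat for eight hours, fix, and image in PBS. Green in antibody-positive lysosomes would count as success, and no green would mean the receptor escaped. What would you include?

I would include a permeabilized, LAMP-1-stained arm, or you risk discarding an antibody that works. With FcRn-EGFP in HMEC-1 cells, fixed lysosomes marked by dextran can contain ligand without detectable green, yet permeabilized cells show both in LAMP-1 compartments. The evidence comes from that system, but I would take the same precaution in HeLa.

Working at room temperature, fix for 15 minutes with 3.4% paraformaldehyde and follow with 20 minutes of 0.25 mg/mL saponin in neutral PBS. Add 10 μg/mL anti-LAMP-1, then fluorescent secondary in 0.25 mg/mL saponin. Image at neutral pH with untreated and untransfected controls, and report delivery to "late endosomes/lysosomes".

Since you care about lysosomes specifically, also image the same dextran-positive, antibody-positive spots before and after saponin, with unchanged settings and background subtraction. A gain exceeding identically loaded no-saponin and untransfected controls demonstrates hidden GFP, so score after permeabilizing. A flat signal fits either digestion or escape. In that case, keep the candidate and retest it earlier or with lysosomal protease inhibitors, still using saponin.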